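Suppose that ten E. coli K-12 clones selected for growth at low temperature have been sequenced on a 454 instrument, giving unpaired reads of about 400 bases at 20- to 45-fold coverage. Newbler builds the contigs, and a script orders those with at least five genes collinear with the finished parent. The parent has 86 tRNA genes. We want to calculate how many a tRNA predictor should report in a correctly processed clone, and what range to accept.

The expectation follows from what must happen for a gene to reach the ordered sequence.

First, the assembler must connect it to unique DNA. An unpaired read cannot bridge a repeat longer than itself, so contigs tend to end at rRNA operons and long repetitive tRNA arrays. Extra coverage supplies more reads with the same limitation.

Second, its contig must be placed. Sequence from a broken repeat is either left unassembled or lands on short contigs that often fail the five-gene rule. The usual loss is therefore the entire locus. Assuming that an array collapses to one copy of each gene would still overestimate the count.

Let T be the reference total, A all the genes in repetitive tandem arrays about a read long or longer, and R the remaining tRNAs that lie in rRNA operons. Then:

Expected draft count ≈ T − A − R.

The relation is approximate because a few of these genes survive. In K-12, the lost loci hold nearly half the tRNA genes, giving a working value of about 46. They occupy very little of the chromosome, so total length and coding gene counts can still look complete.

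To apply this result, run the same predictor on the parent and the drafts, and list the loci contributing to A and R. Refine the list by checking which loci coincide with contig breaks. Begin with a window of 39–53, then process several trusted assemblies identically and centre the window on their median, stating that only ordered sequence was scanned. This calibration matters because the window is unvalidated and specific to one strain background and pipeline.

Finally, align outliers to the parent before resequencing. Shared losses at repeat breaks are what the derivation predicts, but missing isolated genes in unique sequence need investigation. Use contig number to help judge depth, and recalibrate if you change the assembler or use paired or longer reads.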